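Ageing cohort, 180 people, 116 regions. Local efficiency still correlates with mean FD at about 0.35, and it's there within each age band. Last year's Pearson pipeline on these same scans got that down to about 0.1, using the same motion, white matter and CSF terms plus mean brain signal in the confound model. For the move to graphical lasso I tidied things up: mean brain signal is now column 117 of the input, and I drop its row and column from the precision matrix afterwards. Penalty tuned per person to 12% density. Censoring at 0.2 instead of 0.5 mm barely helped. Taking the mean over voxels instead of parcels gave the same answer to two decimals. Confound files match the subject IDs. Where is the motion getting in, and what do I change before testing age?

Most likely through column 117. Dropping it equals regressing out the mean signal only without a penalty. In graphical lasso it does essentially nothing for motion, however you average it, possibly because the penalty suppresses its edges. And 12% is in the motion-sensitive range, roughly 5 to 25%.

- Put the mean signal back in the confound model, filtered and censored like the data, then fit the 116 standardised residuals at 12% density. Check convergence, as they will be nearly singular.
- Try 40 people spanning the FD range first, running Pearson on the same residuals. If Pearson doesn't return to roughly last year's level, compare preprocessing.
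- If only lasso stays high, plot penalty and retained volumes against FD, equalise volume counts, and try denser graphs.

Then test age with mean FD and mean pairwise correlation as covariates. Confirm in a motion-matched subset and without global regression, which can distort age differences. If the motion association persists, make Pearson your primary analysis.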